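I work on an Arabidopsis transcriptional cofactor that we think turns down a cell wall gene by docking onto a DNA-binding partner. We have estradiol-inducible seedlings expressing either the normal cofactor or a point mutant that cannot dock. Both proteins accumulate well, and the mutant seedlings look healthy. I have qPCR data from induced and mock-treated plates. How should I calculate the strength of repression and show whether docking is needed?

Add seedlings that induce GFP from the same vector before you settle on a number. Your mutant has lost one contact but may still bind other partners, and healthy growth does not show that it is inactive. In virus-positive Merkel cell carcinoma, YAP1 that cannot bind TEAD can raise transcripts that normal YAP1 lowers. Whether your cofactor behaves similarly is unknown, and this design will tell you.

1. Grow normal, mutant and GFP seedlings together, with estradiol or solvent, using several independent transformants per construct.

2. Calculate log2(estradiol/mock) for the normalized target transcript in each transformant.

3. Subtract the mean GFP response from each cofactor's mean response. Report both effects with confidence intervals and two-sided tests.

4. Read their directions. A decrease with the normal protein, and no change or an increase with the mutant, supports a need for docking. Matching decreases suggest another route or overexpression stress.

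Take the strength of repression from the normal-versus-GFP comparison. A normal-versus-mutant ratio would count any increase caused by the mutant as extra repression.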